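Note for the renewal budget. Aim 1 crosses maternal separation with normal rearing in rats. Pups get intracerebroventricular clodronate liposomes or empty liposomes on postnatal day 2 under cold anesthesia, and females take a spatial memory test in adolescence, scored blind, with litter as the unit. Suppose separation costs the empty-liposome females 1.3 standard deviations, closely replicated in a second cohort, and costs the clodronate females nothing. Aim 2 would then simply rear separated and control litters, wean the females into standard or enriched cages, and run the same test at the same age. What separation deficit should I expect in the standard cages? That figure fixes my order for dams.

The 1.3 comes from females that were chilled to anesthesia on postnatal day 2, had a needle passed into the brain and received liposomes. Their normally reared comparators went through the same things, so it is a fair estimate of what separation does to rats with that history. The females in Aim 2 will have none of it.

Some usual reasons for discounting an effect carry little weight here. Close replication makes a lucky overestimate less likely, blind scoring limits observer bias, and using litter as the unit prevents siblings from inflating your confidence. The test and age also stay the same.

But empty liposomes are not necessarily inert. Microglia and other phagocytes take them up, and the injection injury and hypothermia are themselves early insults. These could prime microglia so that separation does lasting harm where it would otherwise do little. Clodronate abolishing the deficit fits that account just as well as it fits separation acting through microglia unaided. The second cohort cannot distinguish them, because it repeated the procedure. Since separation alone has variable effects on memory, particularly in females, there is a real risk that Aim 1 is entirely right and Aim 2 has no deficit for enrichment to rescue.

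So these data do not supply a figure for the standard cages. It might be 1.3, or it might be near zero. For a simple comparison at 80% power and the usual significance threshold, 1.3 needs about eleven litters per rearing condition, whereas half that effect needs nearly forty, and demonstrating rescue will generally take more. No padding of the order helps if the effect is absent.

Budget for uninjected, unanesthetized litters, both separated and normally reared, alongside Aim 1, roughly a dozen of each across the two cohorts, and make the Aim 2 order conditional on them. If they show a clear deficit, size the order on a conservative value from that estimate. If they show little or none, hold the order until you have a separation protocol that impairs intact females.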